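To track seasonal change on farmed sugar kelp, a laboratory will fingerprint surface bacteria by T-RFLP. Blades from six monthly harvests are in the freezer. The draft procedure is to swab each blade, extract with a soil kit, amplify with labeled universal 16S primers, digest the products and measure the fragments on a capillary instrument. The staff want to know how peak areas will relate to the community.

Fluorescence reflects all amplified templates, so bacteria supply roughly B/(B + C) of it, where B counts bacterial copies and C chloroplast copies. Swabbing increases C by injuring kelp cells. Therefore, detach bacteria chemically, shaking thawed tissue for two hours in buffer with 1% detergent–enzyme biofilm remover. Larger debris settles first, so clear it (300 × g, 15 minutes) before pelleting bacteria from the supernatant (10,000 × g, 10 minutes). Beads can raise C, and alginate hinders amplification, so choose a bead-free, inhibitor-removing kit despite lower yields. This reasoning extends limited sequencing evidence, so check it on triplicate pieces.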